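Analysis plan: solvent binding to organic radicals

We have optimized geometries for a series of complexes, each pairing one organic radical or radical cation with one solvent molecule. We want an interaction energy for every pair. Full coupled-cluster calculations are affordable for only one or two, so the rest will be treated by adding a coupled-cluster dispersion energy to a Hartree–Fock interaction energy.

We will compute HFLD energies as ΔE_int = E_UHF(complex) − ΣE_UHF(fragments) + E_disp, with counterpoise correction. Quasi-restricted orbitals (QROs) will serve only for dispersion, the one term requiring a restricted determinant. Reusing their energies would risk larger errors for hydrated aromatic radical cations, with no average gain expected elsewhere. Unrestricted Hartree–Fock (UHF) can perform poorly in MP2, but that does not transfer to HFLD. Restricted reference energies will be considered only if ⟨S²⟩ reveals strong spin contamination. Because the supporting evidence is limited, we will check one complex against CCSD(T).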